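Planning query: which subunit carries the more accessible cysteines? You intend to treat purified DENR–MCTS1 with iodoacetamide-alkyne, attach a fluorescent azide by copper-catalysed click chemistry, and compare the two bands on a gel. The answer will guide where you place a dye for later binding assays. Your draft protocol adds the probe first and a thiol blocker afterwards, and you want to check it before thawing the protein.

**Diagnosis.** The draft has the right order.

There is a reason to consider earlier blocking when this complex is labelled with rabeprazole azide. That probe forms a disulfide at DENR's zinc site, and uncapped samples give a poor DENR band, probably because other thiols exchange the label away. Since zinc-bound cysteines mostly withstand N-ethylmaleimide (NEM), blocker and probe can share the tube.

Your probe is iodoacetamide-alkyne. It makes a stable thioether, which cannot undergo thiol–disulfide exchange. Its targets are also the very cysteines that NEM caps, so early NEM would erase the signal you want.

**Action.**

1. Exchange the complex into HEPES-buffered saline near pH 7.5. Leave out DTT and mercaptoethanol, which consume the probe, and EDTA, which can disturb the zinc site.
2. Prepare the test sample, a no-probe control and a control pretreated with 10 mM NEM for 10 minutes.
3. Add fresh probe to the test sample and the pretreated control. A reasonable starting point is 100 µM for 30 minutes at room temperature in the dark.
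4. End labelling by adding 10 mM NEM to all tubes for 10 minutes.
5. Desalt, so that leftover alkyne does not use up the dye.
6. Click on the fluorescent azide with your usual copper, ligand and ascorbate mixture.
7. Run the gel, scan it, and stain for total protein. Reducing sample buffer is fine for this linkage.
8. Subtract the no-probe background and normalise each band to the amount of that subunit.

**Interpretation.** The pretreated control should be much dimmer, confirming that the signal comes mainly from thiols. If it stays bright, lower the probe concentration or shorten the incubation. Count NEM-sensitive fluorescence on either subunit, including MCTS1, as real cysteine labelling, and proceed with probe first and blocker second.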